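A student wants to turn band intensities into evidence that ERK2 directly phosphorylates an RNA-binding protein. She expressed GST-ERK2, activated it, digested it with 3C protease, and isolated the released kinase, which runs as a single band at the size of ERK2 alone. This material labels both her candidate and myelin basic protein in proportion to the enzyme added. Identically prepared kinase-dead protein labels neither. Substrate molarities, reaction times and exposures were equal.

Subtract background and compare the two bands directly. In the linear range, each corrected signal is S = c × k × E × t, where c is detector response, k is turnover under these conditions, E is enzyme amount and t is time. Dividing candidate by reference cancels c, E and t, leaving k(candidate)/k(reference).

With an intact GST fusion, k(candidate) could depend on the tag, requiring a comparison after cleavage. Her assayed enzyme already lacks GST. Given the inactive mutant, she can report direct phosphorylation in vitro at that relative efficiency.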